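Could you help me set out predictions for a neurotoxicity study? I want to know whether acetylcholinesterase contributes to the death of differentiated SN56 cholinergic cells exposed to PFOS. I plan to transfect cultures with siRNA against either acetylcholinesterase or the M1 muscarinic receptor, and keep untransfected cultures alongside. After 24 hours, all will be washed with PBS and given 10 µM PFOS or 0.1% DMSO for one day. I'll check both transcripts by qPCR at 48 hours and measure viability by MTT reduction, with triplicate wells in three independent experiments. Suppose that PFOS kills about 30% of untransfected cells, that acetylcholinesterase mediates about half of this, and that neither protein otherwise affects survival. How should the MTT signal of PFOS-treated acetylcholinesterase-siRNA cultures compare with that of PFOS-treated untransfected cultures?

Taking untransfected DMSO cultures as 100%, PFOS should leave an MTT signal of about 70%, assuming that reduction tracks viable cell number. Removing the half of the killing that depends on acetylcholinesterase would restore 15 points, giving 85%.

Transfection could itself cost cells or alter expression, and untransfected cultures do not control for that. To erase the predicted advantage, it would have to lower the signal by about 18%, since 70 divided by 85 is 0.82. A reasonably optimised siRNA transfection, washed off after a day, would more likely cost roughly 0 to 10%. Any such loss will also appear in the transfected DMSO wells and can be divided out. A nonspecific change in transcripts or PFOS sensitivity is possible, but the M1 siRNA cultures receive the same handling and, if M1 has no role in survival, should reveal it by departing from the untransfected response. A non-targeting siRNA would strengthen attribution, but there is no particular reason to expect an artefact that reverses the comparison.

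Incomplete depletion could also reduce the rescue. PFOS exposure spans 24 to 48 hours after transfection, when the transcript should be low but some existing enzyme may remain, which qPCR cannot show. If roughly 60 to 80% of the relevant function is removed and protection is proportional, the signal would be about 79 to 82%. This narrows the difference without changing its direction, and an enzyme activity measurement would help interpret its size.

PFOS-treated acetylcholinesterase-siRNA cultures should therefore give a higher MTT signal than PFOS-treated untransfected cultures, while remaining below vehicle controls. With effective knockdown, the prediction is up to about 85% versus 70%, or roughly 1.2 times the signal, with each expressed relative to its own DMSO control. This partial protection is the expected result if acetylcholinesterase mediates only part of the death.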